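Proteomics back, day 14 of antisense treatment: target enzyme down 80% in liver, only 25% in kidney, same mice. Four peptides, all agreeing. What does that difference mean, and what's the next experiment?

My best bet is that less oligo is productively reaching the kidney cells that make your enzyme. Four concordant peptides make a measurement fluke unlikely, although you should check that the 25% exceeds the variation between mice. There are three explanations worth considering, in this order:

- Delivery differs. A GalNAc conjugate favors hepatocytes by design. Unconjugated oligos accumulate heavily in kidney, but mostly in proximal tubule, where much of the uptake is unproductive. Expression in other segments would further dilute any knockdown.
- The protein turns over more slowly in kidney, so day 14 is too early even though the message is gone.
- Kidney makes a transcript lacking the target site, or your peptides are shared with a kidney paralog. You can check both at your desk today.

The next experiment is RT-qPCR on liver and kidney from those same mice, alongside their controls, using cortex and medulla separately if you can. Add in situ hybridization with a proximal tubule marker such as LRP2 if you have fixed tissue. The result tells you where to go:

- If kidney mRNA is down about as much as in liver, the protein is probably lagging. Continue dosing and collect at days 14, 28 and 42.
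- If mRNA is lost only in proximal tubule, the oligo works where it arrives, and a higher dose may do little for the other segments.
- If mRNA is barely down anywhere, run a dose response. For an unconjugated MOE gapmer, roughly 10, 25 and 50 mg/kg subcutaneously each week for four weeks is reasonable, with lower doses for cEt or LNA chemistry.

Use five or six mice per group, with saline and a chemistry-matched control oligo. Follow ALT, BUN and urinary KIM-1, because tubular injury can itself lower kidney enzymes and mimic modest knockdown. Your existing proteomics can already show whether other proximal tubule proteins fell along with the target.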